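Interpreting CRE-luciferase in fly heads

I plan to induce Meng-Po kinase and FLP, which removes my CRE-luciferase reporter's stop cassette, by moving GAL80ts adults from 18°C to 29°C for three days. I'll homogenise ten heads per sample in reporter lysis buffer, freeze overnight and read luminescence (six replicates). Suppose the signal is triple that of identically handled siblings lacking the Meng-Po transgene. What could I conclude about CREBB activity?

Light output from a lysate supplied with excess luciferin and ATP reflects the amount of active luciferase. Here that depends on how many cells have lost the stop cassette and how strongly they express the CRE-driven reporter. Feeding and cellular ATP levels have little direct influence, and the overnight freeze aids lysis equally in both groups. If Meng-Po had no effect, the expected ratio would be about one.

Unequal cassette removal is the first alternative. To explain the result, the Meng-Po flies would need roughly three times as many recombined cells. Both groups have the same driver, FLP, reporter and three-day induction, however, and an additional UAS transgene would, if anything, compete for GAL4 and reduce FLP expression. That would shrink the increase.

Eye pigment is another consideration, because it absorbs light in head homogenates and transgenes often carry mini-white. The controls would have to lose two thirds of their light relative to the experimental samples. Ordinarily, the flies with the extra transgene have equally dark or darker eyes, so this also works against the observed difference.

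Finally, the reporter does not measure CREBB directly. Other factors can act at CRE sites, and a general rise in protein production could raise luciferase. A threefold general increase in adult neurons is implausible, though, and CREBB is the principal known driver of this kind of reporter in flies.

The supported conclusion is that adult Meng-Po induction raises CRE-dependent reporter expression about threefold in the targeted cells, most likely by increasing CREBB activity. The result does not distinguish more CREBB protein from greater activity per molecule, or show that the kinase phosphorylates CREBB directly.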